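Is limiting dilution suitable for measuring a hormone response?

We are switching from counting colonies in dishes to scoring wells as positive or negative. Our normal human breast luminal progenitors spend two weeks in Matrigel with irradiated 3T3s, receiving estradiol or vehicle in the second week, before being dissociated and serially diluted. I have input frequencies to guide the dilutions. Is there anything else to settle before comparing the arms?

Fibroblasts increase progenitor frequency even without hormone, so any readout can miss most of estradiol's roughly twofold effect. Use feeders only in your dilution plates. Treat progenitors by themselves at 50,000 per 96-well gel, which normally sustains them. Published experience is inconsistent, so verify this against cocultures with identical epithelial numbers. Also profile PGR, GREB1, H19 and ESR1 together 24 hours into treatment, and consider repeating at one week. PGR tends to go up, but static PGR and TFF1 alone don't justify throwing cultures away.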